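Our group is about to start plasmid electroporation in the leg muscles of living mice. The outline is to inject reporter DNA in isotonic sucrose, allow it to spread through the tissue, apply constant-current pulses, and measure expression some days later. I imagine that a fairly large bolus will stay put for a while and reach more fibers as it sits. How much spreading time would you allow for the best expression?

Allow none. Letting the DNA reach more fibers sounds helpful, but in mouse muscle under constant current, immediate pulses give roughly double the expression of pulses delivered a minute later.

The sucrose makes the injection site less conductive, and you cannot count on a large bolus to keep it so. Conductance is back at baseline by five minutes. As it returns, your fixed current generates less voltage and a weaker field. That probably explains the lower expression, though the DNA may also be dispersing or degrading. Prompt pulsing works in either case.

Arrange the procedure so that nothing remains to be set up after the injection. Enter the pulse settings and voltage limit, attach the cables, and position the trigger while the needle is still outside the anesthetized animal. Then insert, inject, center the electrodes in the bolus and fire in one continuous sequence. Leave the note-taking until afterward. In your outline, replace the spreading step with the instruction to pulse immediately after injecting.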